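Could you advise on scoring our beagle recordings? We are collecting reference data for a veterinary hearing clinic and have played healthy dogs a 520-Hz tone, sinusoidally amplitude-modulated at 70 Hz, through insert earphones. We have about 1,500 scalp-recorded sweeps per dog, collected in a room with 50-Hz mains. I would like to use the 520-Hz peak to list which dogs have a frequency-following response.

Your tone contains three frequencies: the 520-Hz carrier and sidebands at 520 ± 70 Hz. Phase locking to any of them counts. Healthy humans occasionally show only a sideband response, so scoring 520 Hz alone could miss dogs too.

Discard 450 Hz, which is a mains harmonic. In every dog's averaged response, test power at 520 and 590 Hz against neighboring bins, and accept either at p < 0.025. Write "not detected" only when both fail. The evidence is limited and comes from people, so record sideband-only dogs again to see whether the peak returns.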